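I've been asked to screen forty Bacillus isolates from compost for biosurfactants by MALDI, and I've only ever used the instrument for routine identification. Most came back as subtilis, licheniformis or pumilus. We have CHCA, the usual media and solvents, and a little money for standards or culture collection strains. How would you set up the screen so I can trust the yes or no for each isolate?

I'd screen colony extracts from three independent cultures per isolate, backed by an activity test. Buy a surfactin standard and B. velezensis FZB42, which makes surfactin, fengycin and bacillomycin D. Include these in every run, with B. subtilis 168 as a negative and an uninoculated agar blank. Don't buy the licheniformis or pumilus type strains as positives, since they can lack lichenysin and pumilacidin despite carrying the genes.

Grow on Landy agar and LB at 30 °C, sampling at 48 and 96 hours. Vortex a loopful in 100 µL of 70% acetonitrile with 0.1% TFA, spin, and spot neat and tenfold diluted extract 1:1 with CHCA (10 mg/mL). Identification methods usually start at m/z 2000, so set up positive mode over 800 to 2000, using the reflector if available, and calibrate with peptides.

Look for clusters spaced by 14, with sodium and potassium adducts 22 and 38 above the protonated ions. Surfactins, lichenysins, pumilacidins and iturins overlap at about 1000 to 1150, while fengycins fall around 1450 to 1550. Naming them reliably takes MS/MS.

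Call yes when at least two cultures show three homologues with signal to noise above ten, absent from the negatives. Call no (meaning not detected under these conditions) only when the controls work and surfactin spiked into that extract is visible, which excludes suppression.

Finally, test broth supernatants by oil spreading, which catches surfactants MALDI misses. Where results disagree, precipitate the supernatant at pH 2, extract with methanol and rerun alongside a cell pellet extract. Pumilacidins can stay mainly on the cells, so a negative pumilus supernatant shouldn't overrule a positive colony extract.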